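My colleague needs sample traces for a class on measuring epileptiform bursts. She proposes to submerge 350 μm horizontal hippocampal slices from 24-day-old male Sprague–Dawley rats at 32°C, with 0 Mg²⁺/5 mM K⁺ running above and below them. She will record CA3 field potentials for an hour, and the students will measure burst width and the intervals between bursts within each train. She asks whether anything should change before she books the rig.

Run the plan as it stands. Around three in four slices from these rats should produce seizure-like trains of bursts, which will give the class plenty to measure.

This same preparation would be a poor choice for collecting spontaneous spreading depolarization. Rat slices give very little of it, if any, under these conditions, and for that purpose I would ask for young C57BL/6 mice while retaining the two-sided perfusion. Her exercise uses only burst widths and intervals, however. The scarcity of spreading depolarization costs her nothing, and changing species would add work without improving the lesson.

Ordinary recording care is enough. She should keep the solution well gassed, hold the flow at 5–7 mL/min, and sample fast enough to resolve individual bursts without clipping their peaks. A few spare slices will cover those that never develop trains. She should also give the students one rule for where a burst starts and ends, so that their answers can be compared.

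I would approve the protocol and have her book the rig for the rats.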